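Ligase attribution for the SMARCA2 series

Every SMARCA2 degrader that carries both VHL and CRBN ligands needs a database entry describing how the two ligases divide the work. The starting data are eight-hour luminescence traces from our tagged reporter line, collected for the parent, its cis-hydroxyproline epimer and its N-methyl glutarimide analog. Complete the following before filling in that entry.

1. Mark the entry "unresolved" initially. Analogs can differ in cellular exposure, and a better-accumulating epimer can rival the parent despite losing an important arm.

2. Run the parent in wild-type cells and matched knockouts of each ligase, preferably with two clones apiece. Base the attribution on this experiment, because every well receives the same molecule.

3. Extract λ at each concentration using fraction remaining = 1 − Dmax × (1 − exp(−λt)). Find its plateau, λmax, leaving out hooked doses, which would depress it.

4. Add the two knockout plateaus. If they total the wild-type value, the ligases appear additive, and VHL's share is roughly λmax(CRBN knockout)/λmax(wild type). Otherwise, report rate and potency shifts without shares.

5. Obtain live and lysed CRBN engagement IC50s for parent and epimer, early and late in the run, since exposure can diverge. Where lysed values match, a reduced live/lysed ratio flags greater availability. Existing evidence is too slight to assume which compound will lead.

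6. Verify that the epimer is inactive without CRBN, and the N-methyl analog without VHL. Residual degradation calls the cells or compounds into question.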